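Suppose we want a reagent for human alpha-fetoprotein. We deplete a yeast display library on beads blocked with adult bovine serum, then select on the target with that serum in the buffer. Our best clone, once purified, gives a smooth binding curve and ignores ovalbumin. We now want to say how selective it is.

Ask what in the blocker resembles the target. Serum is full of albumin, which shares alpha-fetoprotein's fold. Ovalbumin, despite its name, does not. Depletion gives no guarantee that albumin binders are gone, and a survivor could bind both relatives equally well. So your first control is purified bovine serum albumin, especially if serum-only background was high. Titrate it exactly like the target, with the same orientation and fitting model, and divide its Kd by the target's. If you get about one, your clone cannot tell them apart.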